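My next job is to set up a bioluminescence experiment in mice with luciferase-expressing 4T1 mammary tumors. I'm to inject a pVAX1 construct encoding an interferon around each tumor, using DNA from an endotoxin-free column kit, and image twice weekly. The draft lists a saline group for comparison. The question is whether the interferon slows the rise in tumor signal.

What would a dimmer signal actually tell me? Saline differs from my treatment by everything in the DNA tube. Empty EndoFree pcDNA3.1 injected around established B16F10 melanoma slows its growth, even at under 0.1 EU/ml endotoxin. That is unproven for pVAX1 in 4T1, but a camera would be no better than calipers at separating such background from the gene's effect.

So above all I need empty pVAX1, made and dosed just like the construct.

I should also check the batch. In the melanoma model, vector further extracted with Triton X-114 is nearly inactive, which makes that my starting preparation. I'll split the empty vector and give half three extractions: add 0.03 volumes of equilibrated detergent, chill, warm to 37°C, spin and keep the upper phase. After precipitating it, I'll compare equal doses of both halves with saline.

If the kit-only half slows tumors, I won't jump to CpG motifs. I'll extract every plasmid for the main experiment and measure the interferon's effect against matching empty vector.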